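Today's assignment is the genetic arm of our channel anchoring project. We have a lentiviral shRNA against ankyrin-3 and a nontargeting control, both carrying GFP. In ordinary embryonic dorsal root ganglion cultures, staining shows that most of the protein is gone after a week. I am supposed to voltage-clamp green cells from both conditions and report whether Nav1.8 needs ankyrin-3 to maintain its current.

Removing the anchor should carry the same catch as competing it off with a peptide. Quiet neurons can lose ankyrin-3 with no measurable fall in sodium conductance. The dependence emerges with sensitization, possibly because the extra channels sent to the surface need ankyrin to stay there. Patching these cultures as they are could make me wrongly dismiss the interaction.

I will therefore cross the two shRNAs with stimulation or vehicle, putting most cells in the stimulated pair. Once knockdown has had its week, each of those coverslips will receive 8-Br-cAMP at 250 µM and 37°C for the last 30 minutes before recording. I will patch promptly, choosing green cells below 30 µm and isolating the resistant current with 500 nM tetrodotoxin.

The nontargeting cells must show a rise with stimulation before I trust any negative. My main comparison is stimulated knockdown against stimulated control, accounting for culture. I expect a drop there and none with vehicle, but support for that pattern is sparse, and the vehicle pair lets me check it.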